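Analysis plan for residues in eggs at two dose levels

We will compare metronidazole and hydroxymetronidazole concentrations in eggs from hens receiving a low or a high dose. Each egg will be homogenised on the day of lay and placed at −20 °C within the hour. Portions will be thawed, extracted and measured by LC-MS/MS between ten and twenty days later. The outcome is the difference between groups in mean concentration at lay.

Storage biases such measurements when homogenate spends weeks refrigerated, since a month at 4 °C typically removes most of both compounds and can erase low residues. Our samples will be frozen promptly and measured within twenty days, inside the month for which both are stable at −20 °C. No storage correction or additional stability experiment is needed. We will quantify against the usual calibration standards, handle non-detections by our normal rule, average the results for each hen, and report the difference between dose groups with its confidence interval.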